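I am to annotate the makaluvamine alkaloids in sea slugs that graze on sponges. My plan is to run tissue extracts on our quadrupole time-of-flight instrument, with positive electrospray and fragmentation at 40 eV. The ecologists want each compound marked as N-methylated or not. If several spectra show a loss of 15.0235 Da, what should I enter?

I should assign methylation from each precursor's formula together with a reference-spectrum match. Under these very conditions, makaluvamine I sheds •CH₃ and CH₄ without possessing a methyl group, so sorting by that loss would mix the two categories.

I'll run it beside its N-methyl relative makaluvamine A on our calibrated instrument, both to see their losses and to obtain references. Their precursors belong at m/z 188.0818 and 202.0975, one CH₂ apart. Any slug compound with nothing but methyl loss in its favour goes into the table as "N-methylation unassigned".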